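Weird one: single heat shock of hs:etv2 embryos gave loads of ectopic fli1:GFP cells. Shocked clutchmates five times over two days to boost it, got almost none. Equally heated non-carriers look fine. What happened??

My best bet is that you made the ectopic cells and then lost them through too much Etv2 for too long. Etv2 normally acts as a brief trigger and is switched off as endothelium matures. One shock mimics that pulse, whereas five over two days approximate sustained expression, which in these embryos can erase the response. Whether the cells die, stall or lose their identity is uncertain. Your non-carriers argue against heat damage alone, but don't control for Etv2 toxicity.

The possibilities, likeliest first, are:

1. Repeated Etv2 harmed the responding cells or blocked their maturation. GFP cells would appear after the first shock, then disappear. Check your five-shock carriers for cardiac edema and weaker GFP in native intersomitic vessels than after one shock. Go back to one shock, or at most two close together.
2. The cells reverted before you scored them. Many fade even after one shock, so looking at the five-shock group later could exaggerate the difference. Score both groups at the same ages.
3. The first shock missed the responsive window, about 22 to 30 hours postfertilization for fast muscle. Later shocks recruit no new fibres but can still do harm. This only applies if the series began at a different stage or used milder shocks, in which case match it to your successful one.

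To tell these apart, give one clutch the shock that worked, then split it into groups receiving one, two or five shocks in total, keeping unshocked carriers and heated non-carriers. Image the same embryos at about 12, 24 and 48 hours after the first shock, and a day after the last to catch delayed differentiation. Greater loss with repeated shocks supports the first explanation, while equal fading after one supports the second. Fix some siblings during the decline for TUNEL or active caspase-3 in red, alongside anti-GFP, to distinguish death from loss of identity. Skip acridine orange, since it overlaps with GFP, and confirm that the embryos you score are carriers.

For more cells, optimise the single pulse. Try a few stages around 22 to 24 hours, then 30 versus 60 minutes at 37 to 39°C, using prewarmed medium in a water bath. If nothing beats your original condition, just use that with more embryos.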